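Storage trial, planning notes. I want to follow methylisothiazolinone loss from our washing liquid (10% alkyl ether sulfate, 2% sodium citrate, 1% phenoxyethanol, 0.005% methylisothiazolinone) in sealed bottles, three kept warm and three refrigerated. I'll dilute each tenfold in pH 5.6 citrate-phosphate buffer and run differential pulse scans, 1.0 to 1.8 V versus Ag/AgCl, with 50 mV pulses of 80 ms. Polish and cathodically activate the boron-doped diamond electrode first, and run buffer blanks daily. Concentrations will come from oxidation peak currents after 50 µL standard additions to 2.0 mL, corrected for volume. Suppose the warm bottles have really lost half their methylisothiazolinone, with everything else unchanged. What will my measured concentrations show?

Voltammetry sums the current from everything oxidising at a given potential. Standard addition corrects sensitivity changes caused by surfactant or salts, but counts overlapping current as analyte. Methylisothiazolinone oxidises at roughly 1.5 V, and phenoxyethanol, an aromatic ether, should oxidise in much the same region. Is there enough to matter? After dilution I'll have about 7 mM phenoxyethanol against 0.04 mM analyte, so even the flank of its wave could swamp my peak. Buffer blanks won't reveal this.

My concentrations will probably read far too high in both sets, with much less than a 50% difference, if I can resolve a peak at all. I'll separate the preservatives by HPLC with UV detection instead.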